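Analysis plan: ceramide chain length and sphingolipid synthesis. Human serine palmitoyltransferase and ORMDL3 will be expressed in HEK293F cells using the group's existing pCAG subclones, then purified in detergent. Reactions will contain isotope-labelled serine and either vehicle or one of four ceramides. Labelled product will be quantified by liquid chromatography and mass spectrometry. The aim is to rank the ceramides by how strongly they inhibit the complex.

Construct eligibility will be settled before any rates are analysed. We will inspect the sequence immediately upstream of the ORMDL3 start codon. Any bases left by earlier cloning will be removed by recloning through a site that excludes them, with asparagine 2 retained.

Coding-region verification is insufficient because, in this expression system, one 14-nucleotide remnant yields mainly an apparently N-terminally shortened ORMDL3. This assembles into a complex that is unresponsive to ceramide after purification. Measuring product by mass spectrometry does nothing to correct that, and all four lipids could appear inactive. The mechanism of shortening is unsettled, but removing the remnant restores regulation.

Each preparation will be run beside remnant-free ORMDL3 and a 16-residue N-terminal truncation on a gel that resolves the two. Any persistent lower band will have its N-terminus identified by mass spectrometry. Inhibition will be calculated as one minus the ratio of the ceramide rate to the vehicle rate, with saturating C6-ceramide expected to give a little over one half.

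Only preparations with a single full-length band and that response will enter the ranking.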